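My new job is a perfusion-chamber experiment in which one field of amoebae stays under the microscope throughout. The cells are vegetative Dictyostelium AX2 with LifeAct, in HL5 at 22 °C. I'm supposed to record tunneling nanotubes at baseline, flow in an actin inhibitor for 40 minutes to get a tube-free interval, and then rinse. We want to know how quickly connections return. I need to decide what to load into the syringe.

I should load 50 µM cytochalasin D, which leaves no detectable tubes. With 10 µM latrunculin B, my supposedly empty interval would have over ten times the usual number. Rinsing would remove most of that excess within 30 minutes, so my recovery curve would run backward.

I'll first run four DMSO-matched chambers: vehicle, latrunculin B, cytochalasin D and both. I'll score live in brightfield, so that visibility doesn't depend on F-actin. The chamber with both drugs is the real test, since a baseline near one tube per hundred cells looks much like zero. Health at this cytochalasin D dose is uncertain, so I also need to see shape and movement return after rinsing.

Why would latrunculin B increase an actin-based structure? The cause isn't known. Slowed cells might simply break fewer connections. Microtubules may support the treated tubes, but only images suggest that.

My choice doesn't depend on the explanation. If both cytochalasin D chambers are clear and the cells recover, I'll use it for the time course. Otherwise I'll change the dose or inhibitor.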